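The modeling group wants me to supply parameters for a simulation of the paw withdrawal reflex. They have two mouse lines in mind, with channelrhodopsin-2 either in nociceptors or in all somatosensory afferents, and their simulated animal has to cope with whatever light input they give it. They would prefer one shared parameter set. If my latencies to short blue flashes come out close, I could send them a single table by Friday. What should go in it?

A shared parameter set amounts to claiming that the lines process light alike, and flashes can't tell me that. These lines differ only modestly under pulses, yet they separate sharply under a slow ramp. The nociceptor mice withdraw early and consistently, while the all-afferent mice withdraw much later on some trials. A model fitted to my flashes would have no reason to reproduce this.

So I need two waveforms per animal. I'll keep 100 ms pulses for thresholds and intensity-latency curves, and add seven 15 s ramps through the plexiglass floor, using a mounted source, automatic timing and shutoff at withdrawal.

I also can't send just means. Most of the ramp spread occurs within individual mice, so the modelers need each animal's median and coefficient of variation, its standard deviation divided by its mean. Why the lines diverge is unsettled, so I won't tell them to build in a particular mechanism.

I'll send separate tables by line and waveform, with one row per mouse and cumulative latency plots, and ask them to fit each line separately.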